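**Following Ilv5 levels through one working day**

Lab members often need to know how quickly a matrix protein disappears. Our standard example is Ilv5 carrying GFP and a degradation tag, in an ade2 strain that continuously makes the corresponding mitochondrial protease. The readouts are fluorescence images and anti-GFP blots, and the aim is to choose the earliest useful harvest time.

1. **Grow the starter to OD600 1.2–1.5 in complete synthetic medium with 2% glucose and 50 mg/L adenine.** This much adenine prevents degradation by mf-Lon, even from the ADH1 promoter. Sampling only this culture would misleadingly suggest a stable target.
2. **Take a time-zero sample and maintain one portion in high adenine.** These show the starting and uninduced levels.
3. **Wash the rest and resuspend it near OD600 3 with 1% glucose and 0–2 mg/L adenine in otherwise identical medium.** This step starts the clock, because ade2 cells show degradation only when adenine falls and growth slackens. Washing removes carryover that could delay it.
4. **Sample every hour.** Anticipate a decline after 2–3 hours and a harvest at about four. These times come largely from reporters, so let the Ilv5 blot decide.
5. **Process no-protease and no-degron strains at each point.** Mitochondrial GFP without a degron brightens after the shift, which makes time zero insufficient as the sole reference.
6. **Confirm fading before the final harvest.** Red cells demonstrate only adenine depletion.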